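An old pika dropping can look fresh. Surveyors who accept every such sign as proof of residence make only occasional mistakes, but across many empty plots and repeated visits, they overestimate how much ground the animals occupy.

Likewise, gene disruption in malaria parasites sometimes fails for technical reasons. If each failure is taken to mean that the gene is essential, a largely dispensable gene family can yield more false essentials than true ones.

In both, a common category leaks into a rarer one.

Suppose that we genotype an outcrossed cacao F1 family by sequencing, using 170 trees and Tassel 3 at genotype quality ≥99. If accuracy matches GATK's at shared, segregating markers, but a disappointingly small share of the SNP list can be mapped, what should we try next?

This list also draws exceptions from an enormous ordinary pool, so slight leakage could fill it.

| Ordinary case | Mistake | False finding |
|---|---|---|
| Empty plot | Misjudged dropping | Resident |
| Dispensable gene | Failed disruption | Essential gene |
| Monomorphic site | False heterozygote | SNP |

We might waste sequencing trying to rescue imaginary markers.

In cassava, Tassel 3 at this cutoff can give about thirty times more spurious SNPs than GATK at ≥20, unnoticed at segregating markers. Test whether cacao behaves similarly. Group each caller's sites by observed heterozygosity: under 0.2, 0.2–0.8 (split at minor allele frequency 0.37), and over 0.8. Count Mendelian errors per group at matched mappable yield. Overcalling should appear as excess minor-allele calls in the first group. For mapping, retain heterozygosity around 0.4–0.6 with consistent parents.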